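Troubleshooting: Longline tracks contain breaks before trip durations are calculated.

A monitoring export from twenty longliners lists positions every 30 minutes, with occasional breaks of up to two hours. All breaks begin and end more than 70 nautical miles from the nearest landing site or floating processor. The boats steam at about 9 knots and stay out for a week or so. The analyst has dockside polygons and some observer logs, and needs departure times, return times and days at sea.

Use ordinary polygon splitting, and keep each break within its trip.

Breaks damage trip durations when they cover an arrival, a departure or a whole port call. The polygon then lacks the positions it needs, so trips get mistimed or joined, and calls have to be inferred from distance, speed and gap length. Here, every break is more than 70 nautical miles from anywhere a boat could unload. Going in and back would take over 15 hours at 9 knots, and the longest break is two hours. None can conceal a call, and the approaches to port are fully recorded.

1. Order each vessel's positions by time, and remove those implying a speed the boat cannot reach.

2. Overlay the dockside polygons, including one for any floating processor used, and classify each position as in port or at sea.

3. Open a trip when the track leaves a polygon and close it when the track next enters one. Do not start a new trip at an offshore break or subtract the missing time, because the boat was at sea throughout.

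4. Set departure to the first outside fix minus its distance from the dock divided by speed. Set return to the last outside fix plus the equivalent travel time. These adjustments will be small.

5. Delete apparent trips of about four records or fewer, which typically arise from repeated crossings of a polygon edge.

6. Subtract departure from return, and divide the hours by 24 to obtain days at sea.

7. Check against the observer logs, accepting differences of about two reporting intervals, or one hour. Plot larger disagreements before changing anything, since handwritten times can be wrong.

The durations need no correction for the breaks. If the same tracks are later used for distance travelled, expect a modest underestimate, because a straight line across a break omits any turns.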